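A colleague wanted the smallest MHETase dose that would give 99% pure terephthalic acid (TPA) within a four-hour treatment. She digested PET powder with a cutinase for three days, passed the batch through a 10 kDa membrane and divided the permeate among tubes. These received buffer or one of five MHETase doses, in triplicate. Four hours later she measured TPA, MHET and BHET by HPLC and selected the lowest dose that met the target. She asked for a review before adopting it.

Her approach is sound. Choosing a dose from one early purity reading can mislead when free MHETase shares a vessel with a PET hydrolase that is still working on plastic. There it can slow depolymerization from the start, while relief of MHET inhibition pays off late, so conversion may fall with dose after one day and peak at an intermediate dose after two. Findings on this differ among laboratories, and anyone combining the enzymes should check with a dose series followed over time.

Here, however, the MHETase went into membrane permeate. The solid PET had been removed, so there was no depolymerization left to slow. She is simply titrating an enzyme against a dissolved substrate and can finish in the usual way.

1. Confirm that the tubes matched the intended treatment in pH and temperature, and that all were quenched at four hours.
2. Convert the peak areas to moles using a standard curve for each compound.
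3. Calculate purity as TPA / (TPA + MHET + BHET).
4. Check that this three-product sum agrees with the buffer control after allowing for dilution. Turning MHET into TPA leaves the sum unchanged, so a discrepancy suggests a handling or calibration problem.
5. Take the lowest dose at which all three replicates reach 99%, allowing a modest margin if it only just passes.
6. Verify that dose on permeate from another batch, since the starting MHET concentration may vary.

Purity is the right criterion because PET conversion was fixed before dosing, and four hours is the right endpoint because that is how long the treatment will last. She does not need a two-day time course or an inactive-enzyme control. Provided the routine checks pass, she should adopt the dose she selected.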